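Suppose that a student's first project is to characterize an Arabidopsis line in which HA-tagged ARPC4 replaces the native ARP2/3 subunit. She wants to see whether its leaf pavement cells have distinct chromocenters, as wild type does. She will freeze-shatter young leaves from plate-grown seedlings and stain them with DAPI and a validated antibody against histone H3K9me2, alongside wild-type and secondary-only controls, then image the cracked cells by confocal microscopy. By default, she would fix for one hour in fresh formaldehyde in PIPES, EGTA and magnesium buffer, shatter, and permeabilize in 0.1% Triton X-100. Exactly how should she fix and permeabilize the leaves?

We need to preserve nuclear organization and get an antibody to a histone mark, so let's see whether the default fails at either. The tagged ARP2/3 subunit might tempt us toward a protocol tailored to actin or membrane-associated complexes, but she is imaging neither ARPC4 nor filaments. Histones are bound tightly to DNA, formaldehyde crosslinks them well, and PIPES with EGTA and magnesium is compatible with compact chromatin. Mild detergent after fixation should not extract them.

Access is the weaker link. The cuticle slows fixative entry, but young plate-grown leaves are thin, and an hour is ample once they are properly wetted. Triton does not open cell walls, so an intact pavement cell could exclude antibody and appear to lack H3K9me2 foci. However, she is imaging cracked cells, where that barrier is already breached, and 0.1% Triton is ordinarily enough to open fixed membranes, including the nuclear envelope. DAPI also shows chromocenters independently of antibody penetration, so poor access would not masquerade as dispersed heterochromatin.

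Could we instead be fooled by false foci? Chloroplast and wall autofluorescence lie outside the nucleus, and the secondary-only sample reveals nonspecific signal. Wild type processed alongside shows whether the preparation preserves normal chromocenters. We therefore have no reason to add wall digestion, methanol or stronger detergent.

Her default carries little risk for this question, and she should use it with ordinary working values. She can fix the leaves, submerged and infiltrated as usual, for one hour at room temperature in fresh 4% formaldehyde in 50 mM PIPES, 5 mM EGTA and 5 mM magnesium sulfate at pH 6.9. She should then rinse, freeze-shatter, and permeabilize in 0.1% Triton X-100 for about 15 minutes before blocking and staining.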